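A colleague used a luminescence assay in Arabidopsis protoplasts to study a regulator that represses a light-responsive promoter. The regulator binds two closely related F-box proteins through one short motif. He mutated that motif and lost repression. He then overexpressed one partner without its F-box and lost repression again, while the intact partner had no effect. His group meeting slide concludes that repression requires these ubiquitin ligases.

**Review**

The slide should claim only that repression needs the motif. Breaking a site and covering it can each displace unrelated partners, whatever the intact construct does.

He should compare normal and mutant regulator in double-null protoplasts, with and without an F-box partner restored, dividing by matching no-regulator readings. Repression that drops to the mutant's level and recovers with complementation shows ligase dependence. Continued superiority over the mutant suggests another mechanism. Surviving partial silencing would not prove independence.

The precedent is disputed and comes from human cells, so he must check it in plants.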